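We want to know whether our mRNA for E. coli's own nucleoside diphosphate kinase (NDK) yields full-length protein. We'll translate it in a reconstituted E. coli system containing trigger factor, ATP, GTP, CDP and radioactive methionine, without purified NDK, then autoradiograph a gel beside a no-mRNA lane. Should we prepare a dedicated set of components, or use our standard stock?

Most people would ask about codon mismatch, but you are translating a native gene in its own machinery.

More interesting is that you're making an enzyme your reagents may already contain. Such a hidden stock raises the control and disguises the effect of adding more, much as a shortened DNA-unwinding enzyme can work without added ATP, probably by carrying nucleotide through purification. Trigger factor can indeed retain host NDK through stringent repurification. Experiments that depend on newly made NDK for CTP therefore omit it and clean the other components, at some cost in yield.

To mislead, however, the old enzyme must contribute to the signal. Yours comes from methionine incorporated during the reaction, and host NDK is unlabelled, however active it is. Use the standard stock, trigger factor included, and look for a band of the expected size that appears only with mRNA.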